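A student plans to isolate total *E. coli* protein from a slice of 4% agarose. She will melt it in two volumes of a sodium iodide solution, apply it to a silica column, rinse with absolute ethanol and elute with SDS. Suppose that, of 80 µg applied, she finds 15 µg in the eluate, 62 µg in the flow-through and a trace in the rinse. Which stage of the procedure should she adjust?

She should adjust binding. Troubleshooting begins by locating the protein, and here about three quarters of it has passed straight through the column.

A different problem arises when the flow-through, rinse and SDS eluate together contain little of the input. In iodide-dissolved samples lacking reductant, that pattern probably reflects protein that binds but will not elute, and the first response is to add a thiol to the dissolving buffer. The student's fractions, however, account for almost everything she applied. There is no large missing pool to release, and reductant raises yield without lessening loss to the flow-through.

The ordinary remedy of more salt is therefore correct. She should use ten volumes of 7.5 M NaI and four volumes of 3.75 M NaCl per volume of gel, reaching 5 M and 1 M respectively. This also dilutes the agarose from over 1% to well below 0.8%, above which yield suffers. She should keep her rinse and eluent, repeat the binding at the higher salt concentration, and measure the same fractions again.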